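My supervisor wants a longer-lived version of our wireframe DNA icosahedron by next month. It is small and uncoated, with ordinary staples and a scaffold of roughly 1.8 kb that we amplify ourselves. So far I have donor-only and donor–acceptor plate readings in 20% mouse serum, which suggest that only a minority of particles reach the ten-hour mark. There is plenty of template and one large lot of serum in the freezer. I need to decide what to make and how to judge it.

Since we amplify the scaffold, I can add nuclease-resistant phosphorothioate linkages by supplying α-thio-dNTPs. The decision that matters most is how much to add. I could push until the PCR weakens, but by then I would have ruined the folding. A 50% mixture still gives a useful amount of scaffold, yet the particles assemble poorly and are readily digested. Even 35% leaves some scaffold unfolded. Weaker base pairing might explain this, though that is unproven. My target is therefore 15–20%, where I can hope for about half to survive ten hours instead of a quarter.

1. I will make 20% my default, with 160 µM normal and 40 µM α-thio-dNTP for each of the four bases. Because this design is untested, I will also prepare 0, 10, 15 and 35%. These are shares of the mixture, not measured incorporation.
2. I will amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. A similar-sized scaffold yields roughly 0.3–0.8 pmol per 50 µL after gel purification, so I will pool tubes.
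3. I will anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂. Piling on staples is unlikely to rescue an over-modified batch.
4. I will examine every batch by gel and AFM. More unfolded scaffold than in the 0% control means that I must come down.
5. I will track both labelled versions in our single serum lot and calculate E = 1 − I_DA/I_D from donor intensities with and without acceptor. A final DNase digestion gives the baseline, and the intact fraction is (E − E_digested)/(E_initial − E_digested).

Folding and survival will decide the winner, with yield only setting the number of tubes. The expected optimum rests on a single geometry, which is why I am running the series. My report will note that FRET sees only the dyes' neighbourhood and that survival in animals may differ.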